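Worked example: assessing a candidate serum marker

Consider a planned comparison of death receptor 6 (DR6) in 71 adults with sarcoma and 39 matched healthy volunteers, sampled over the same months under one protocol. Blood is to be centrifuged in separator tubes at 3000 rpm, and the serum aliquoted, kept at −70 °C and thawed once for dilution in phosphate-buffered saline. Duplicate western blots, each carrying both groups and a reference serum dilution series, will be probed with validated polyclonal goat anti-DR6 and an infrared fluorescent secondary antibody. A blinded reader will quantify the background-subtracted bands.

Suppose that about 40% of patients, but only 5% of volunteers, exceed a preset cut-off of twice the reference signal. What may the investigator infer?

The proportions correspond to about 28 of 71 patients and 2 of 39 volunteers, a difference far beyond plausible sampling variation. The question is whether the measurement could have produced it artificially.

Western blotting is most often applied to cell lysates, where no single protein overwhelms the lane and little immunoglobulin is present. Serum is dominated by albumin and IgG, which can distort migration or attract an anti-goat secondary antibody, and its DR6 is expected to be mainly the shed ectodomain. To explain the result, however, interference would have to coincide with the DR6 band and push it past twice the reference preferentially in patients. Dilution, size separation, a validated antibody and background subtraction make that unlikely, while the serum dilution series checks the response in the same matrix. A secondary-only blot would provide simple confirmation.

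Freezing could degrade or aggregate some DR6, but both groups are collected over the same months, stored at −70 °C and thawed once. Any loss should be modest and shared, and denaturation reverses much aggregation. Handling is therefore an implausible source of this separation.

The investigator may infer that serum DR6 is elevated in a substantial subset of sarcoma patients relative to matched healthy people. At this cut-off, sensitivity is about 40% and specificity about 95%, with an imprecisely estimated positive likelihood ratio of roughly eight. DR6 merits further study as a marker, although a low value cannot exclude sarcoma, and discrimination from benign masses, other cancers or inflammatory disease remains untested.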